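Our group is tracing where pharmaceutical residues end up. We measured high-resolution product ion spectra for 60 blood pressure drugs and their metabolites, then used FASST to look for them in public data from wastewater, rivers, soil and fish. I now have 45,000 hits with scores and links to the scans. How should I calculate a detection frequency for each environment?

First find out which hits hold up against the complete scans. The listed scores come from simplified spectra, so an unrelated compound sharing a strong fragment can look convincing. This can greatly raise detection frequencies, although you will have to measure how much for these drugs.

Follow all 45,000 links by script and put failed retrievals aside. For each unfiltered query and hit, pair fragments within 0.02 Da, using each peak once and the same intensity scaling. Sum the products of paired intensities, then divide by √(Σa² × Σb²), where a and b run over every intensity in the two spectra. Accept cosines above 0.7 supported by at least three ions. Use mirror plots to refine those limits and judge sparse spectra.

Note the losses drug by drug, and check established libraries for other structures matching your queries. Then divide samples with an accepted hit by samples searched in each environment, also splitting by instrument type. Mixed wastewater spectra may fail even when the drug is present. Verify key findings alongside authentic standards.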